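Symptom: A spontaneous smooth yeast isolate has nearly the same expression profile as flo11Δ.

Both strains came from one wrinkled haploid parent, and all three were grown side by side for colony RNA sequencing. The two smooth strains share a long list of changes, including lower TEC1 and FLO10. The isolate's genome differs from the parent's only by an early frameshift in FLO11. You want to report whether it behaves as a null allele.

Explanation: Removing Flo11 can alter many transcripts, including those of its own regulators, while loss of wrinkling alone may alter very few. This matters when an aneuploid or regulatory mutant represses FLO11 and its overlap with flo11Δ is credited to smoothness. Such a claim needs a smooth control that retains FLO11 expression, such as cis3Δ.

Your isolate's only mutation is in FLO11 itself, and you are comparing two alleles of that gene. Every consequence of losing the protein belongs in the comparison, whether or not it passes through colony shape. The deletion is the right reference.

Action: Calculate each strain's log2 fold changes against the parent and plot one set against the other. Check that the strongest responders lie near the line of equality. Then test the isolate directly against flo11Δ, leaving out FLO11, since a frameshifted gene can still yield RNA. If the differences are small and precisely estimated, report that the allele behaves as a null under these conditions. You do not need another smooth strain.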